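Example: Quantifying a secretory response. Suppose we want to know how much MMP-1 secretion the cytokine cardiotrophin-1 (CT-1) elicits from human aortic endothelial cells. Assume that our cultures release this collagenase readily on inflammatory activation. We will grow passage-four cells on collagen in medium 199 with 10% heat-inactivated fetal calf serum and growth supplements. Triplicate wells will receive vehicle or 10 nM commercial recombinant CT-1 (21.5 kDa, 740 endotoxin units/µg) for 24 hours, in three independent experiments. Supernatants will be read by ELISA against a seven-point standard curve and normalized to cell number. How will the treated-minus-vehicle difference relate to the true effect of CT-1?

The difference will probably overestimate the effect of CT-1, and it could be substantial even if the cytokine does nothing.

The reason is the endotoxin delivered with the protein. At 21.5 kDa, 10 nM CT-1 is 0.215 µg/mL, so 740 units/µg puts about 160 endotoxin units/mL into the treated wells. At roughly ten units per nanogram, that is about 16 ng/mL of lipopolysaccharide. A trace would be of little concern, but endothelial cells commonly respond to around 1 ng/mL or less. Serum supplies the soluble CD14 and binding protein that support this response, and heat inactivation cannot be relied on to remove their activity. Since these cultures readily release MMP-1 on inflammatory activation, 24 hours at this dose should stimulate secretion.

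The vehicle wells receive none of this contaminant, so subtraction leaves its contribution in the result. Replication and normalization to cell number will only make the combined response more precise. Nor can we calculate a correction, because the two stimuli need not act additively.

We should repeat the design with CT-1 containing less than about 0.1 unit/µg, which would give around 0.02 unit/mL. We can then confirm that blocking gp130 removes the response while a TLR4 inhibitor spares it, using lipopolysaccharide alone to verify the inhibitor. Until then, the measured difference describes this preparation, with an unknown share due to CT-1.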